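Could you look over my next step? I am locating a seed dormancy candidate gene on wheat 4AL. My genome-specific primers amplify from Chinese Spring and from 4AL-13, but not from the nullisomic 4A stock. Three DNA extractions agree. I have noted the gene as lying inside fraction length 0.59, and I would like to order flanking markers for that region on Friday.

Please hold the order until you have run the whole 4AL deletion series. Line 4AL-13 retains a small piece from near the telomere, so your gene could be proximal or far out on the arm. All three extractions would contain that piece.

Keep your controls, add the telosomic stock, and be sure to include the line broken just beyond 0.59. The less deleted lines decide the matter. If they all amplify along with 4AL-13, the gene is proximal. If several are blank, it probably sits on the retained piece, and you should take its interval from where the signal returns among the other lines. Repeat any isolated blank. Absence from a larger deletion would fit either location.

Score other 4AL markers on the same DNA, and order the lines so that each smaller deletion keeps what the larger ones keep, with as few exceptions as possible. Closely spaced published breakpoints may swap.

Finally, search the assembly before buying primers. Homoeologues on 7AS and 7DS would point to distal 4AL, which carries a segment from 7BS.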